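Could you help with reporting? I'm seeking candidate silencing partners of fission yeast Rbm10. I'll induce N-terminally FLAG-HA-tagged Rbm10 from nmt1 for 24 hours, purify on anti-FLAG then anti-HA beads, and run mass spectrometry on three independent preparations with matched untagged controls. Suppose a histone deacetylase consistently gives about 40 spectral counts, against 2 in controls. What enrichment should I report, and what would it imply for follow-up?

If this hit eventually proved misleading despite clean controls, the likeliest cause would be something the untagged strain cannot reproduce. One possibility is that excess Rbm10 from nmt1 captures a protein it rarely meets at native levels. Another is that Rbm10, an RNA-binding protein, brings down the deacetylase through RNA or chromatin. Both are realistic and would undermine a claim of direct, physiological binding. Neither negates the co-purification, however, and you are only nominating candidates.

Ordinary bead background is a poor explanation for 40 counts against 2 across three tandem purifications. The small denominator does make the ratio imprecise, since 1 or 3 control counts would give 40-fold or about 13-fold, but the enrichment remains clear.

Report approximately 20-fold enrichment by spectral counts over untagged controls, giving the raw counts for each preparation and stating that the bait was overexpressed. The ratio is semiquantitative and does not measure affinity or stoichiometry. The deacetylase is a strong candidate worth pursuing. Look for its complex partners in your data, do reciprocal co-immunoprecipitation with endogenously tagged proteins with and without nuclease, and then test whether deleting rbm10 changes silencing, histone acetylation or deacetylase recruitment at heterochromatin.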